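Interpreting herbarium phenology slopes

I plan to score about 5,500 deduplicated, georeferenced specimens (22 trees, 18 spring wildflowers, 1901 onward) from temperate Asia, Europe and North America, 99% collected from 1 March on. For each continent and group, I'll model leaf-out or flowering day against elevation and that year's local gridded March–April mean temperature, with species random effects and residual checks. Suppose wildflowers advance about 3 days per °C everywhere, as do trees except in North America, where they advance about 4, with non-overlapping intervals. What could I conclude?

The informative comparison is between trees and wildflowers within each continent. In Asia and Europe, both advance about 3 days per °C, so warmer springs shift the two events together. In North America, trees gain about one extra day per °C, and the non-overlapping intervals make sampling noise an unlikely explanation.

It is reasonable to ask whether March–April is the right window everywhere. It precedes or overlaps most temperate spring flowering and leaf-out, and almost all your specimens date from March onward. Temperatures in overlapping spring windows are also strongly correlated, especially across a wide geographic range, so a window that is a few weeks off still captures much of the relevant variation.

A poorer match would usually flatten a slope. To create your pattern that way, it would have to reduce five slopes by about the same quarter while sparing only North American trees. Those trees generally leaf out later than the wildflowers beneath them bloom, so a window ending in April is, if anything, more likely to understate their response. The similar wildflower slopes also argue against a general problem with one continent's temperature measure. The window is therefore an unlikely explanation, and you can report the slopes as sensitivities to March–April temperature.

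The ecological significance is that spring wildflowers gain much of their annual carbon before the canopy closes. Your dates describe that opportunity for light, although they do not measure carbon gain or fitness.

You could conclude that, among the sampled species, North American trees are more responsive to spring temperature than both their wildflowers and the trees of the other two continents. The interval from flowering to leaf-out shortens by about one day per °C in North America, while staying roughly constant in Asia and Europe. If these relationships persist, warming will reduce the spring light window for North American wildflowers.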